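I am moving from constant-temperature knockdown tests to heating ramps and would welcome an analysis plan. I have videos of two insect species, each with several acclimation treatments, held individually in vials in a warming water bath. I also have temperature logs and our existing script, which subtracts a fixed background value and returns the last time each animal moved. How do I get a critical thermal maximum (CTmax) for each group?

Above all, validate the ramp separately from the knockdown test. Your script can err in both directions. It ends early when faint twitches fall below the background value, and late when a bubble, debris or flicker exceeds it after coma. A script that scores static knockdown far too early can therefore still overestimate CTmax, probably because prolonged warming creates artifacts absent from the static calibration.

1. Measure noise afresh for each species and assay. Record dead insects or empty vials over the full ramp, see whether the signal grows with temperature, and use the maximum motionless signal per bin as your threshold.
2. Total the activity in bins of about 15 seconds, subtract the threshold, and replace negative values with zero. The last positive bin is your provisional endpoint.
3. Graph activity against logged temperature. It should peak and then collapse. Replay any endpoint well past the collapse, since a single false detection is enough to move it. The error in degrees is the ramp rate multiplied by the delay. Check tight clusters too, as they may mark a shared disturbance or the end of the video.
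4. Score a subset by eye from every assay and treatment. Subtract manual from automated values, so that positive differences mean overestimation. Test for an effect of method and its interaction with treatment. Rankings often hold despite an offset, but an interaction means the treatment contrast depends on the scoring.
5. Record the last crossing of the vial's midline, which can expose acclimation effects that last movement hides. Have observer and software follow the same body point, and state how many animals never cross.
6. Compare total distance travelled as another measure of treatment effects.

Pending step 4, present the values as relative, with upward bias the likelier error. That expectation rests on limited evidence and may not hold with better filtering, so there is no standard amount to subtract.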